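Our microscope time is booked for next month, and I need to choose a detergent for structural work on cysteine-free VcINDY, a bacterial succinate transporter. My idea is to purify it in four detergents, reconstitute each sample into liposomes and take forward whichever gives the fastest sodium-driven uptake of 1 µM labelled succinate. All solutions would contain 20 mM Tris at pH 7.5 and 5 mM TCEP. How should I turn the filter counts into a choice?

Take the TCEP out of your recipe before you purify anything. At 5 mM it wipes out succinate uptake by cysteine-free VcINDY in this liposome assay. All four samples would read as background, and you would be choosing a detergent from counting noise.

Your construct has no cysteines to protect, so omission is simplest. If you want a reductant anyway, use 0.5 mM TCEP or between 0.5 and 5 mM β-mercaptoethanol, all of which leave transport intact. Give every preparation the same reductant at the same concentration, because these doses can boost uptake and would otherwise favour one detergent unfairly. Apply the change to the purification, reconstitution and assay solutions, and set their pH after the last ingredient goes in.

Then collect an early time course for each sample and subtract the counts from liposomes without protein. Fit the linear portion and divide its slope by the amount of transporter incorporated. Among the detergents that give high activity per microgram, take the one with the cleanest size-exclusion peak to the microscope.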